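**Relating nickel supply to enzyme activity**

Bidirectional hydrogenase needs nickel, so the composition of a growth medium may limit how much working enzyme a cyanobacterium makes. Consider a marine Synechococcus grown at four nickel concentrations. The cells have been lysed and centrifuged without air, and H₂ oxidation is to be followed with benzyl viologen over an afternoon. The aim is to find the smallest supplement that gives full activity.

Two operations belong between the centrifuge and the assay: anoxic desalting and addition of a reduced thiol. Without them, dye reduction may peak at around half the attainable rate and soon cease, making a well-supplied culture appear deficient. The column probably removes inhibitory small molecules or traces of oxygen, and the thiol probably assists reactivation, although neither explanation is proven.

Wash a 5 mL desalting column with 25 mL of anoxic 50 mM phosphate, pH 6.8, containing 10% glycerol. Apply 0.5 mL of supernatant and collect the protein in about 2.5 mL. Determine its concentration, then dilute to 0.5 mg/mL with freshly dissolved reduced glutathione at a final 2.5 mM. Old solutions accumulate the oxidized form, which depresses activity.

Follow reduction of 1 mM viologen at 545 nm and 30°C for about 200 minutes. Compare the media by their early, steepest, and late 30-minute rates.

Because the benefit may differ among species, first assay a single lysate as it comes, after the column, and after both operations.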